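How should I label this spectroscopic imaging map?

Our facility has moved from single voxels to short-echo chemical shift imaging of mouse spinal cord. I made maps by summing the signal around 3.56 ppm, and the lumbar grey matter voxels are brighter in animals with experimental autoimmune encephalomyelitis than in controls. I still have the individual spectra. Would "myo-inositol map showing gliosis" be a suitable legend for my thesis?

Label the increase "probably glycine, possibly with some myo-inositol," and leave gliosis out unless you have independent evidence. Your summing window captures both compounds, and glycine is apparently the larger contributor in mouse lumbar grey matter.

For proper maps, fit each voxel out to 4.2 ppm with both metabolites simulated for your sequence. Mask estimates with Cramér-Rao bounds above roughly 15%. If myo-inositol mostly drops out, you cannot say whether it changed. This assignment is not widely tested, so compare residuals with and without glycine, and don't extend it to white matter.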